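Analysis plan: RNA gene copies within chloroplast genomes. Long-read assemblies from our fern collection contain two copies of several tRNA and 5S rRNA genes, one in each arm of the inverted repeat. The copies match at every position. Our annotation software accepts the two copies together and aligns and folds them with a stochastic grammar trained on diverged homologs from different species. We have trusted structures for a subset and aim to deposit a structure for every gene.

Two matching gene copies give the grammar exactly the same input as one sequence entered twice. A model trained across species may associate conservation with stems, and so may pair up loop bases when nothing differs. Compared with folding one copy, we expect to find the same share of real pairs, while the share of predictions that are right could fall by several points to about ten. We will therefore proceed as follows.

First, we will fit the pairwise grammar and its single-sequence counterpart to identical training structures. Each trusted gene will be folded by itself, with its repeat copy, and with a diverged homolog from another species. Only the focal gene will be scored.

Second, we will tabulate sensitivity, defined as correct pairs over reference pairs, beside positive predictive value (PPV), defined as correct pairs over predicted pairs. Sensitivity divided by PPV measures how many pairs are called for each reference pair. We will conclude that the repeat copy causes overcalling if it increases this value without moving sensitivity. Sharply reduced sensitivity will prompt a software review.

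Third, we will inspect the emissions by evaluating P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. Exceeding one points toward a pairing reward for identity, subject to the transition probabilities.

Fourth, deposited structures will use outside homologs at approximately 55–80% identity. We will refine that interval by plotting accuracy on the trusted subset in identity bins. Other ferns may be too similar, since sensitivity gains mostly vanish beyond 90%.

Fifth, genes with no partner except their repeat copy will receive single-sequence predictions. The two-copy folds will serve as controls.

Our expectation rests on limited evidence from a single grammar, and its proposed cause has not been isolated. The trusted subset will show whether it holds for our software.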